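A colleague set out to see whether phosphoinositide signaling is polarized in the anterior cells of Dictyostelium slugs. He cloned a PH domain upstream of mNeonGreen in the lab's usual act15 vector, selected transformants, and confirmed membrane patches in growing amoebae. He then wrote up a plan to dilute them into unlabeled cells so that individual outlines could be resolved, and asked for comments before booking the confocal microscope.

The main thing to change is the order of the fusion. His design ends in mNeonGreen, and with that C-terminus free, a probe that looks excellent in amoebae may be visible in very few slug cells. Dilution would conceal the failure, since a handful of correctly labeled cells is just what he expects to see.

If the PH domain accepts an N-terminal tag, he should clone mNeonGreen, a linker, and then the domain with its stop codon. If the tag has to follow the domain, he should replace it with Achilles, which works with ordinary 488 nm GFP optics.

Reversal is known to help only for Lifeact, and experience of the loss differs among labs. He should therefore compare both orders and the Achilles fusion, holding vector, promoter and acquisition settings constant. For each, he should examine about ten fully labeled slugs, front and back, and divide their median background-subtracted intensity by that of growing cells. He can start diluting once a construct holds its signal about as well as Achilles, lacks aggregates, and agrees with an independent localization marker.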